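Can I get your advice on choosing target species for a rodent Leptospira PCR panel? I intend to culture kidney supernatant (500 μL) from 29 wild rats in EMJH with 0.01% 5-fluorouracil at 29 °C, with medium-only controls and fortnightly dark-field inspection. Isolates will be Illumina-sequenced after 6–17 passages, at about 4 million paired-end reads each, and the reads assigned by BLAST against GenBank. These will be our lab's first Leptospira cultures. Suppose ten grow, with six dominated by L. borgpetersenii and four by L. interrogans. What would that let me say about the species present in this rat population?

The first question is whether anything besides a rat could supply these organisms. Water and filter-sterilized medium can carry saprophytic leptospires, and animal-derived supplements can carry traces of DNA, but neither plausibly yields growing cultures dominated by two pathogenic species beside clean medium controls. Shared pipettes over 6–17 passages, or index misassignment during sequencing, could move material between samples. However, a laboratory with no previous Leptospira cultures has no stock strain to introduce, so anything transferred would still have come from these rats. Transfer could distort the counts or mimic a mixed infection, but would not invent either species.

The medium also selects. EMJH, 5-fluorouracil and residual kidney material do not suit all strains equally, and repeated passage lets a faster grower displace a slower one. L. borgpetersenii is often the more fastidious of these two, so its recovery six times is reassuring. Nevertheless, a minority species could easily be lost, and some of the 19 negative rats may be infected. This limits claims about absence and frequency without weakening the positive findings.

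Finally, BLAST can assign conserved reads to the wrong relative. That could explain a small tail of other species, but these two are well represented in GenBank and readily distinguished genome-wide. Four million reads give roughly 100-fold coverage or more, so the dominant assignments should be secure.

The result would show that both L. borgpetersenii and L. interrogans circulate in this population, and both belong on the panel. About a third of the sampled rats would be culture-positive, but the six-to-four split would not establish which species is commoner, and minor read fractions would not establish co-infection. Since ten isolates cannot exclude other species, a sensible panel would pair the two specific assays with a general pathogenic Leptospira target such as lipL32, run directly on kidney DNA, with sequencing of any positives that neither specific assay explains.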